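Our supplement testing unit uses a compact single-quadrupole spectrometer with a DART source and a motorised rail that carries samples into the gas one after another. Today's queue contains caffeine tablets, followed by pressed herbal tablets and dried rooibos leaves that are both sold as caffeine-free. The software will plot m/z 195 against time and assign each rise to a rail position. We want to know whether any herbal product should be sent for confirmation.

A quick pass with everything exposed could flag an innocent product. The software assumes that ions come from whichever sample is in the stream, but they can come from any material being heated. Tablets and dried leaves, although they look solid, can scorch and shed particles just as powders scatter. Tablet debris in the inlet can give a signal comparable to that of the tablet itself.

For position to identify the source, solids must leave with their holder while vapour reaches the detector. Porous paper allows this. Fold 7 cm cellulose filter discs into quarters, open each into a cone, and seat one tablet or 10 mg of leaf at the point. Clamp each closed, and pause the rail for 30 seconds with the point centred in the gas and the holder clear. Try positive mode and 3 L/min helium, with 300 °C and a 350 V grid for tablets, or 350 °C and 50 V for leaves.

Experience across instruments is thin, so confirm that a known positive appears and that an empty cone following it stays clean.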